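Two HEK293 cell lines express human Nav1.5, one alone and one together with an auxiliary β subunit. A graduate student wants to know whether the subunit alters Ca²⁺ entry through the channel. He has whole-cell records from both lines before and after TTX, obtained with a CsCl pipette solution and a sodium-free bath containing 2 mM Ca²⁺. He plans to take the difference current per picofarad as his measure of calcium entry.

**Question 1. What does his difference current actually measure?**

It measures the net flow of all ions through the blocked channels:

I(before TTX) − I(after TTX) = Ca²⁺ current inward + Cs⁺ current outward.

Nav1.5 is weakly permeable to Cs⁺, and the pipette supplies a great deal of it. Without external Na⁺, this efflux may rival or outweigh the small Ca²⁺ influx. A line that admits calcium could therefore appear to admit none, and a difference between lines could come from either ion. Switching to K⁺ would leave the same problem.

**Question 2. How should he make the measurement?**

Above all, he should replace internal Cs⁺ with the impermeant cation N-methyl-D-glucamine (NMDG⁺). The pipette recipe is 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA. Reaching pH 7.3 takes almost one mole of HCl per mole of NMDG, and excess acid is corrected with Tris base. All salts and titrants must lack Cs⁺, K⁺ and Na⁺, and the measured osmolality should sit just below the external value.

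The external recipe is 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, taken to pH 7.4 with HCl.

Using these solutions for both lines, he holds at −100 mV and delivers pulses from −90 to −25 mV, spaced 5 mV apart. He repeats them in 10 µM TTX or more, subtracts, divides by capacitance and compares the entire current–voltage relations.

**Question 3. How can he tell whether to trust the outcome?**

He should review single cells first, because a mean can hide opposing currents. If a difference current is outward or reverses at a negative voltage, he should extend dialysis and look for drift. Holding at −50 mV should abolish the inward current, while 100 µM Ni²⁺ and 1 µM verapamil should spare it.

Support for unmasking comes from limited work in mouse myocytes, so masking in cell lines is plausible but unconfirmed. He can test it by seeing whether inward current emerges or grows in each line when NMDG⁺ replaces Cs⁺.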